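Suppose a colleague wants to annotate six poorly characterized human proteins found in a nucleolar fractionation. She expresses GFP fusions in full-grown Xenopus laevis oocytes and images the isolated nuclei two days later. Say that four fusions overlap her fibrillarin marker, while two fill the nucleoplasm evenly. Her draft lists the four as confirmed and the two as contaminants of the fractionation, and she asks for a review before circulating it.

Both contaminant calls rest entirely on a lack of enrichment in full-grown oocytes. In these cells, some real nucleolar proteins reach the nucleus as tagged fusions yet never visibly concentrate in nucleoli. That is reason to check her two candidates before dismissing them. The marker and the four successes do not settle the matter, since even members of one complex can behave differently in this assay.

Oocytes were a sensible first choice, and the four positive calls can stand. For the other two, she should proceed as follows.

1. Prepare one batch of mRNA for each full-length fusion and use it in both oocytes and embryos, so that a difference cannot be blamed on the preparation. Include the fibrillarin marker throughout.
2. Inject oocytes with 10 nL at 100 ng/μL, wait 24–72 hours, and isolate nuclei in oocyte Ringer's solution (OR2).
3. Image the nuclei, soak them in OR2 for 20 minutes, and image them again. Soaking releases soluble protein whose fluorescence can hide nucleolar signal.
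4. Inject embryos at the one- or two-cell stage, starting with 100–500 pg, and image after gastrulation. This is the most valuable addition, because a protein missed in oocytes can accumulate in embryo nucleoli.
5. If oocyte nucleoli now show enrichment, continue in oocytes. If only embryo nucleoli do, record the protein as nucleolar in embryos and study it there.
6. If neither shows enrichment, blot to see whether the fusion is intact. Then try moving the tag to the other end or using a smaller one.

Any later search for targeting regions belongs in a system where the full-length fusion accumulates, since otherwise a deletion has no enrichment to lose. For now, she should replace "contaminant" with "nuclear, with no enrichment detected in oocyte nucleoli" and schedule the embryo injections.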